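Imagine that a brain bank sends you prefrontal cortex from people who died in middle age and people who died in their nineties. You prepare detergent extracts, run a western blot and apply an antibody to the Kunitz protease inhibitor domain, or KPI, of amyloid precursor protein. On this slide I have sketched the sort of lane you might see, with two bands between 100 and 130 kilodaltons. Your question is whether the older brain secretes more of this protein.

You will be tempted to call these sAPPα and sAPPβ and add them. But anti-KPI can reveal a band near 100 kilodaltons that antibodies to both fragments miss, perhaps immature APP or APLP2. Few extracts have been examined, so check yours. Put cleavage-specific anti-sAPPα in a second colour, and quantify only the upper KPI band, where it overlaps the upper sAPPα signal. Have you now measured secretion? No, because full-length APP can run there too. You have measured pooled APP-KPI. For secreted forms, measure the upper band with each cleavage-specific antibody.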